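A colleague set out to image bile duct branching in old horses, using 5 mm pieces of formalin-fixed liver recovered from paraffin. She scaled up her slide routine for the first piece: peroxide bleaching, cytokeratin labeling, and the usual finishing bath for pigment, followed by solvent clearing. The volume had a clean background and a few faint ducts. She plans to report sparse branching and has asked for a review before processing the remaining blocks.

Check that finishing bath before interpreting the ducts. If it was copper sulfate, it may have dimmed them along with the pigment. Thin sections tolerate copper after labeling, but cleared blocks lose specific signal, probably through an effect on bound fluorophores. A clean background therefore does not show that the stain worked, and she should not rely on washing to rescue it.

On fresh pieces, she should move copper ahead of all antibodies. After bleaching and two hour-long PBS washes, the tissue needs three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, gently shaken in the dark at room temperature. Two more hour-long PBS washes and an overnight wash follow, then labeling and clearing. The finishing bath can be dropped, because early suppression lasts for weeks.

Support for this order is qualitative, labs disagree, and horse liver may differ from human tissue. She should image matched pretreated and untreated pieces, with no-primary controls, at fixed settings. At both edge and core, background should fall while background-subtracted duct intensity holds.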